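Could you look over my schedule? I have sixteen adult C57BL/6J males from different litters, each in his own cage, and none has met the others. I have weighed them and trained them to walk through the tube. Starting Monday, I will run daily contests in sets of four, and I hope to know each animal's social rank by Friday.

Expect winners still to be swapping on Friday. Brief tube meetings probably reveal dominance without giving strangers enough territorial interaction to establish it, so add home-cage encounters first.

1. Match each set within two weeks of age and about two grams. House them singly for five to seven days beforehand and throughout.
2. Let every pair meet once in each male's cage for 30 to 60 minutes under dim red light. Allow about six days for the twelve encounters.
3. Time fleeing, avoidance, curling up and upright fending. Divide each male's defensive time by the pair's total. Larger shares predict lower rank, whereas attacks and small weight differences do not.
4. Run two tube round robins daily for at least seven days, reversing the animals' order in the second.
5. Accept ranks once they hold for four round robins and winners repeat clearly more often than simulated coin flips.

This advice rests on one laboratory's C57BL/6J males, and results elsewhere are mixed, so check reversal rates in your own sets.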